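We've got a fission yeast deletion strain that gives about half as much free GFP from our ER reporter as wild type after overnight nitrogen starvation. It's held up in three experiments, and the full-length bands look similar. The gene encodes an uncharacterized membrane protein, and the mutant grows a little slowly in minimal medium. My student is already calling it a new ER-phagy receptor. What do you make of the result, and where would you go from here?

It sounds like a real phenotype, but it's too early to call the protein a receptor. My first bet is a general reduction in autophagy or vacuolar proteolysis, followed by an indirect effect of poor growth, then a specific role in ER-phagy. Similar full-length bands argue against an expression problem but don't separate these.

The most informative next experiment is to measure bulk autophagy alongside your ER reporter, using processing of a cytosolic protein such as Tdh1-GFP. Compare wild type, the mutant and atg5Δ at about 0, 4, 8, 16 and 24 hours, since one overnight point can't distinguish a delay from a lower plateau. Start from log-phase cultures with matched auxotrophies, ideally prototrophs, and check viability at the end. Quantify free GFP over total GFP. Meanwhile, put the gene back under its own promoter to confirm that the deletion is responsible.

If bulk processing also halves, you probably have a general autophagy or vacuole factor. Imaging helps here, because reporter accumulating inside vacuoles without being cleaved points to defective degradation. If viability drops, rely on the earlier time points.

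If bulk autophagy is normal, it gets interesting. Confirm with a second ER reporter, check a mitochondrial one for selectivity, and try DTT with epr1Δ for comparison, since Epr1 is the known receptor under ER stress. Even an ER-specific defect could reflect altered ER shape or membrane remodelling, so look at ER morphology too.

To call it a receptor, I'd want it to localize to the ER, bind Atg8 and travel to the vacuole in an autophagy-dependent way. Look for a conserved Atg8-interacting motif in a disordered cytosolic region, using AlphaFold with Atg8 to rank candidates. The decisive result would be a motif mutant that is expressed and localized normally but loses both binding and rescue, ideally with function restored by adding an artificial motif. Until then, your student can fairly say the deletion reduces starvation-induced processing of an ER reporter.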